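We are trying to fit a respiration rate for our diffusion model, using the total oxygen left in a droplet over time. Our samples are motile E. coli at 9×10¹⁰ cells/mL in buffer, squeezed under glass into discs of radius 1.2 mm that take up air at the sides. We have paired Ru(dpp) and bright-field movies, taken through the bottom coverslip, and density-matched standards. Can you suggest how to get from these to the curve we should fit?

Build your totals from the motile shell only. At this size and density, the centre goes anoxic and its cells stall and settle, darkening the dye from beneath. Your standards lack this layer, so they would translate that darkness into oxygen, inflating the totals and biasing the fitted rate. Segment the core afresh at each time point using bright field, check close up that swimming has stopped, and assign it zero oxygen, stated as an inference. Calibrate and integrate the remaining shell, checking that oxygen approaches zero at its inner edge. Fit that curve.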